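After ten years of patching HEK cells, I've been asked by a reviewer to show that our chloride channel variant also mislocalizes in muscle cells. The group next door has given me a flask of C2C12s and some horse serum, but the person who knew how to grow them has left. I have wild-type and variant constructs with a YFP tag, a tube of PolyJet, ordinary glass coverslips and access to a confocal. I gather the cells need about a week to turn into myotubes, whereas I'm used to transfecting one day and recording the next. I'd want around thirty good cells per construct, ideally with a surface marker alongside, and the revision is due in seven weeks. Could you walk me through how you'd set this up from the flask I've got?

Transfect them as attached myoblasts, then differentiate, since myotubes transfect poorly. YFP usually lasts the four or five days needed.

- Grow in high-glucose DMEM with 10 to 20% FBS, splitting before 70% confluence to preserve fusion. Freeze some vials now.
- Seed about 200,000 cells per six-well dish well on Matrigel- or laminin-coated coverslips, because myotubes peel off bare glass.
- At about 95% confluence, add 1 µg DNA and 3 µL PolyJet per well, complexed for 10 to 15 minutes in 100 µL serum-free DMEM.
- After five hours, rinse, switch to DMEM with 2% horse serum and feed daily.
- On day 4 or 5, label the surface with far-red wheat germ agglutinin (5 µg/mL, ten minutes, cold). Rinse and fix in 4% paraformaldehyde for 15 minutes without permeabilizing.

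Pilot in week two, then run three independent transfections with three coverslips per construct by week five. Image ten modestly expressing myotubes with at least three nuclei per construct per run, and score surface versus interior YFP blind. Very bright cells can trap even wild type in the ER.

If few cells glow, apply the complexes in just enough serum-free DMEM to cover the cells (about 400 µL total) for 20 minutes at 37°C, then add 2 mL growth medium and differentiate 3.5 hours later. This is a GenJet method, so try one well with PolyJet first. Avoid transfecting in suspension, which can leave cells rounded and unfused. If an untransfected well hasn't fused by day 5, get fresh cells. If wild type stays internal, try half the DNA and day 7.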